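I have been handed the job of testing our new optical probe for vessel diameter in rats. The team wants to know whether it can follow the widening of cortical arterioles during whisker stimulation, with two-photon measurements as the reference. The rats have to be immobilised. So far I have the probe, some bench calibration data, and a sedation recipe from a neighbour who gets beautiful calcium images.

These traces arise when active neurons cause arteriolar muscle to relax, and a drug can interrupt that last step. In mice, chlorprothixene can nearly erase dilation while wide-field calcium looks fine, so my neighbour's recipe could leave me nothing to measure. I will omit that drug and start from about 1% isoflurane, which delays but retains dilation in mice, with blunting reported beyond about 1.5%. The evidence is sparse and mixed, and rats may differ. I will first check anaesthetic depth and confirm that reference responses clearly exceed unstimulated fluctuations.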